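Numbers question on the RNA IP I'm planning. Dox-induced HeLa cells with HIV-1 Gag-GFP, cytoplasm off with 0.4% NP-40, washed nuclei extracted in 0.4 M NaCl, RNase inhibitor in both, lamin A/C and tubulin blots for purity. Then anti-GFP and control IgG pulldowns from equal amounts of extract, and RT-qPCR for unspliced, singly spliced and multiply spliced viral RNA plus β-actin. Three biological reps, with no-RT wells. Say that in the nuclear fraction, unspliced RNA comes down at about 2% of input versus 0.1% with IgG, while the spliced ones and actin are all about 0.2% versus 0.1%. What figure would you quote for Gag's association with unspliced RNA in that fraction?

An RNA IP recovers RNA bound to the tagged protein, along with whatever sticks to the beads, antibody or tag. Percent input tells you how much of each RNA you recovered, the IgG pulldown gives the general bead and antibody background, and the other transcripts in the anti-GFP pulldown tell you how selective the recovery is.

IgG does not cover RNA sticking to GFP or to that particular antibody, so could that produce your signal? It would have to favour unspliced RNA about tenfold over the other RNAs in the same tube. GFP is not an RNA-binding protein, and general stickiness should also bring down actin and the spliced viral RNAs, which share much of their sequence with the unspliced one. They all sit at 0.2%, only 0.1 percentage points above IgG. Length is a poor explanation too, since the roughly 4 kb and 2 kb spliced classes come down equally, and the 9 kb RNA is no stickier with IgG. Gag, by contrast, recognizes the packaging signal, which is complete only in unspliced RNA. Even if you blamed the whole 0.2% on the tag and antibody, it would account for just a tenth of the unspliced recovery.

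I would quote about 20-fold enrichment over IgG, with the underlying values of 2% versus 0.1% of nuclear input. Alongside that, give the roughly twofold enrichment for the spliced RNAs and actin, which makes the preference for unspliced RNA about tenfold. Calculate the enrichment within each biological replicate and report the geometric mean and spread of the three. The 2% is a recovery that depends on pulldown efficiency, so label it as percent input. With clean no-RT wells and purity blots, you can say that Gag-GFP associates selectively with unspliced viral RNA in the nuclear fraction.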